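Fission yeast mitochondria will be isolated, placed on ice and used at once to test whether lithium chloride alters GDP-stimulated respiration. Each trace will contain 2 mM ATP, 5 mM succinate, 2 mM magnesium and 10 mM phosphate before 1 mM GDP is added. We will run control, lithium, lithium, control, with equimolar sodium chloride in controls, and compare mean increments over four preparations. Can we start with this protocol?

Ionic strength is the natural worry with an added salt, but the sodium controls match it. The weaker point is the reliance on a symmetrical order to cancel changes in a fresh stock. Symmetry works when the change is about equal from each run to the next. If nearly all of it falls between the first two, nothing at the far end compensates, and repeating the sequence on new batches reproduces the error convincingly.

Here a control always occupies the exposed position. In baker's yeast, the same GDP addition can stimulate respiration about 2.3-fold in the first aliquot, but about 1.25-fold in later ones for several hours. With two traces per group, that would make lithium appear to remove two thirds of the response while doing nothing. Fission yeast may or may not share a pattern documented in one strain of another species, so build in the check before starting:

1. Open each preparation with an untreated GDP trace, designated in advance for separate reporting. Log the time since isolation for every run.
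2. After 15–30 minutes, repeat sodium controls until two consecutive increments agree within your established repeatability. A much larger opening increment would indicate that this species has the drop too.
3. Only then run the balanced blocks, choosing their number from the scatter of the settled controls.
4. Add a last control, and accept the comparison if it is still on the plateau.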